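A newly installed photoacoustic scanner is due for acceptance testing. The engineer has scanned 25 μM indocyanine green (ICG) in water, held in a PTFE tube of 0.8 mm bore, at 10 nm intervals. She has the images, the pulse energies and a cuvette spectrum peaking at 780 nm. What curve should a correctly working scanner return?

Tube signal arises as instrument response times the absorption of dissolved plus wall-bound dye. ICG adsorbs to PTFE and apparently aggregates, so even a perfect scanner should show a ring, more equal bands and a peak near 800 nm, although that figure is thinly supported.

Stable sulfates lack the wall term. Scan copper and nickel sulfate alongside in identical tubes. Copper's signal divided by its cuvette absorbance gives the response, hence P(λ) = S(λ) × A_copper(λ) / S_copper(λ). If calibrated nickel matches its cuvette spectrum and only ICG forms a ring, attribute the shift to the container.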